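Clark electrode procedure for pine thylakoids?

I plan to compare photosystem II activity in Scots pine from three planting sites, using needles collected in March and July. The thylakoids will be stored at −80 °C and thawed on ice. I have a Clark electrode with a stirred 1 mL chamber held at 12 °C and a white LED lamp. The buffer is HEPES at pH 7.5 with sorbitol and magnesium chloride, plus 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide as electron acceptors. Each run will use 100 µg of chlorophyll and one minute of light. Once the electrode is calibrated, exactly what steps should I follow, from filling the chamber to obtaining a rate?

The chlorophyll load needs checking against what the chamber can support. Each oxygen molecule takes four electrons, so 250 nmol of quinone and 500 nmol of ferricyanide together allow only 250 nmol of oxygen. When the lamp comes on, photosystem II releases oxygen and sends electrons into the plastoquinone pool. The acceptors are plentiful during the early slope, so your load is workable, but do they catch every electron? Any that continue to photosystem I can reduce dissolved oxygen, and the electrode reports only the balance. A dark baseline cannot capture this loss, which may change with season.

Its size is beyond deduction. In pine, on limited experimental evidence, it has been found to persist with these acceptors and to be strong enough in early spring to reverse the trace. Starting at zero oxygen largely starves it, as running one sample with and without purging would show.

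Measure everything from zero oxygen, or you risk underestimating activity, especially in March. Add 12 °C buffer and acceptors, stir, and bubble nitrogen until the reading is zero. In darkness, add 100 µg chlorophyll to reach 1 mL, then bubble about ten seconds more to remove the oxygen introduced. Seal without bubbles and promptly give one minute of light. Fit the early linear portion, correct for drift, and multiply nmol/mL/min by 0.6 for net µmol O₂/mg chlorophyll/hour.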